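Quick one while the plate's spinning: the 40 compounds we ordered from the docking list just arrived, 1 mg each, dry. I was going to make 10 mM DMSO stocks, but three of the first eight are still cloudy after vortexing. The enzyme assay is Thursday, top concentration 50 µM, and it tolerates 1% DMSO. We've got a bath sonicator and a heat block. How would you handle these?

Sonicate the cloudy ones for 10 to 15 minutes, then warm them at 37 to 40 °C for 5 to 10 minutes and vortex, keeping the caps tight. If two rounds don't clear them, add an equal volume of DMSO and repeat. A 5 mM stock still gives you 50 µM at exactly 1% DMSO, provided nothing else in the assay contributes any.

For the remaining 32, I'd go straight to 5 mM and dilute the first eight to match. Spin the vials before opening and use fresh anhydrous DMSO, since absorbed water lowers solubility. For 1 mg at a molecular weight of 400, you need 500 µL, so check the vial capacity and use the salt's formula weight where relevant. Spin again after dissolving, because a pellet is easier to see than haze.

Take anything still cloudy to 2.5 mM and test from 25 µM. If it's a salt, try a small aliquot with some water added, which occasionally helps. As a last resort, test the spun supernatant and mark the concentration as unknown, so a negative isn't counted as inactive. Avoid pipetting suspensions or heating harder, which risks decomposition and often just gives crystals on cooling.

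Before Thursday, dilute each stock 1:100 into assay buffer, leave it for the length of the assay, and compare absorbance at around 650 nm with a DMSO blank. A raised reading suggests precipitation, so start that compound lower. Make serial dilutions in DMSO and keep every well at 1%, controls included. If the enzyme tolerates it, include 0.01% Triton X-100, since aggregates are a common source of false docking hits and can form in clear solutions.

Keep Thursday's aliquots sealed in the dark at room temperature and freeze the rest at −20 °C. Check the warmed ones for crystals that morning, as they're the likeliest to come back out.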